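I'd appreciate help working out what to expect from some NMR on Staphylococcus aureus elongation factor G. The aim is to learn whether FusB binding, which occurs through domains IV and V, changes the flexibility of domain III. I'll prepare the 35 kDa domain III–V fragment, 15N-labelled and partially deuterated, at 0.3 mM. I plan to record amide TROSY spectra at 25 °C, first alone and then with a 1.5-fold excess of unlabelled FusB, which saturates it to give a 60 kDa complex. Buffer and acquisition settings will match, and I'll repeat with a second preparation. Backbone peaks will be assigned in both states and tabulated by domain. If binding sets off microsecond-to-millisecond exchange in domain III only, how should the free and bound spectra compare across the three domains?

I'll trace the signal from the amide proton to the peak table. After growth in deuterated medium, some buried amides may remain deuterated and invisible. Those would be missing from both spectra, though, so using the same stock for each pair prevents them from mimicking a binding effect.

Next the fragment binds FusB. Saturation leaves little free protein, so exchange between free and bound forms should contribute little. But going from 35 to 60 kDa slows tumbling, and I need to ask whether that alone could erase domain III. I'd roughly estimate a 1.7-fold increase in correlation time, with appreciable intensity loss everywhere. That is still workable for TROSY on partially deuterated protein at 0.3 mM. To mislead me, the loss would have to single out domain III, whereas IV and V are held directly by FusB and should suffer at least as much, with extra relaxation from its protons at the interface. Anisotropy, or domain III losing some independent mobility, could produce differences, but it should not become much broader than those domains through tumbling alone. They provide my internal reference.

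Finally, the peaks reach the table, where one that merely moved could be scored as lost. Assigning both states largely handles this, since moved peaks reappear elsewhere and severely broadened ones do not.

So I expect the free spectrum to show peaks from all three domains. In the bound spectrum, IV and V should remain mostly visible and assignable, generally broader and weaker, with shifts concentrated at the FusB interface. Domain III should lose disproportionately more intensity, with many peaks broadening or disappearing, while residues whose shifts barely differ between the exchanging states survive. Bound-to-free intensity ratios normalised to non-interface residues in IV and V should show a clear dip across domain III, supporting binding-induced exchange there.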